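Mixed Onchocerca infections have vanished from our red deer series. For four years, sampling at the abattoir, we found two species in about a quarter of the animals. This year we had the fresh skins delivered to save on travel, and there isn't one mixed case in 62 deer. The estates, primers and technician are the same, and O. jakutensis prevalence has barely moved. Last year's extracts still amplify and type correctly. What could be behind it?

The switch to skins is much the likeliest cause. At skinning, O. jakutensis nodules come away with the hide, while O. flexuosa nodules tend to stay in the fascia of the back muscles. Your second species, presumably O. flexuosa, is probably staying behind at the abattoir on the carcass. If it is O. skrjabini, it would mostly leave with the lower legs. Steady O. jakutensis prevalence and good results from old extracts both suggest that the lab work is sound.

Start with your old records, if they note the surface or body site of each worm, and check whether the second species has also disappeared as a single infection this year. Ask the abattoir how the skins are pulled and trimmed, since technique may affect what stays behind. Then go back for 15 to 20 deer and search both hide and untrimmed carcass, including the fascia from shoulder blades to sacrum and the legs, bagging and typing the finds separately. At your old rate you would expect four or five mixed cases, and you will see exactly where they come from. If that confirms it, you can still save the travel by having staff send the carcass nodules in a tagged bag with each skin. A photo of what to cut helps.

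The next possibility is that fewer nodules are being found or typed per deer, or that delivery delays are spoiling some, since either would lose the scarcer species first. Compare nodule counts and PCR failure rates with earlier years. If they have changed, have skins chilled promptly, palpate the whole surface within a day, and type every nodule individually.

Only if full sampling also draws a blank would I consider a real decline, and then I'd ask the estates whether they have been culling younger animals. Chance is no explanation, as you would have expected about 15 mixed cases. Meanwhile, record these 62 deer as sampled by skin only and keep them out of the mixed infection trend, because they aren't reliable negatives for the second species. They still count for O. jakutensis prevalence.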